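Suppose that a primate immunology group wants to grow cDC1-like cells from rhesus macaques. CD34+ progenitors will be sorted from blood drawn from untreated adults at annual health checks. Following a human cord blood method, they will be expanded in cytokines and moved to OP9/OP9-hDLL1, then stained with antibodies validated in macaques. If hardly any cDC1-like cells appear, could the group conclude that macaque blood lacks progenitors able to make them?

The conclusion rests on a negative result from a culture designed for other cells. An empty well can mean that the starting cells lack a potential, or that the conditions never let them multiply enough to show it.

The change of species is obvious, but there is also a change from cord blood to non-mobilized adult blood. That alone can depress yields in humans. If macaques behave similarly, the group would underestimate their progenitors and abandon a convenient source.

Human non-mobilized progenitors can fail to expand in cytokines and grow poorly on OP9-only stroma. Placed directly on irradiated human marrow mesenchymal stromal cells (MSCs) mixed 3:1 with OP9-hDLL1, they can expand about 100-fold, giving around ten times the live yield and a greater proportion of cDC1-like cells. MSCs probably supply growth support. Even the human results vary among laboratories, and for macaques this is only a suspicion.

To test it, divide one sort between the original method and direct plating on each feeder mixture. For the MSC arm, start with 1,000 progenitors, 2,250 MSCs and 750 OP9-hDLL1 cells per well. Count live and cDC1-like cells at days 14 and 21. Failure everywhere would leave the question open, whereas cDC1-like cells in any arm would show that the potential exists.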